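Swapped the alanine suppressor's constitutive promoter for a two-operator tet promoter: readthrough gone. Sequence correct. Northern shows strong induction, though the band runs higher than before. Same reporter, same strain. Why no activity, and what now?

Most likely, the new promoter adds operator or linker sequence to the tRNA's 5′ end, and RNase P isn't removing it. You would then be inducing a longer precursor that cannot work in translation, despite a correct DNA sequence.

Check where transcription should start, then run old and new RNA side by side on a denaturing gel and probe for the predicted leader. Hybridisation to the upper band confirms the extension, and primer extension or 5′ RACE will map it. If the 5′ end is correct, probe for a 3′ trailer, particularly if cloning changed that junction. That less likely fault calls for restoring the original downstream flank and terminator.

I would keep your promoter and insert a self-cleaving hammerhead ribozyme between operator and tRNA, so that the transcript removes its own leader. It must cut immediately before the tRNA's first nucleotide, so leave no spacer and make its 5′ arm complementary to the tRNA's first several bases. It leaves a 5′ hydroxyl rather than the normal phosphate, so check that readthrough returns along with the normal band. A natural tRNA leader is less certain, as it still relies on RNase P.

Alternatively, rebuild with a PLtetO-1 arrangement, with one operator upstream of the −35 box and one between the boxes. Position it so that transcription starts exactly where it did in the working construct, preserving any original leader.

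Test alongside the constitutive construct at 0 to 100 ng/mL anhydrotetracycline. Include your current version, since activity at low induction would suggest that you were overloading processing.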